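Unexpected density in a crystal soaked with a small molecule is easily misread as binding. Screening software flags departures from the average crystal, so loops left mobile by a missing cofactor can generate far more hits than real ligands do. Whenever every anomaly counts, mundane anomalies can dominate the tally.

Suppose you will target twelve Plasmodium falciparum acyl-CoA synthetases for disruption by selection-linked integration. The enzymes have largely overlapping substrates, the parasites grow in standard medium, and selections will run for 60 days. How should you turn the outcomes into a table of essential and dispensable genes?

Here too, one outcome has both an interesting source and a mundane one, and overlapping functions make the interesting one scarce.

| Crystal screen | Gene screen |
|---|---|
| Unusual density | No integrants |
| Bound molecule | Essential gene |
| Mobile loop | Troublesome construct or locus |

Limited evidence puts failure at about one dispensable gene in six, even after repeated selections. Counting failures could thus invent two essential enzymes.

Enter every failure as "Undetermined" until independent genetics settles it. Where no verified knockout exists, excise the catalytic region with DiCre, confirm by PCR, and follow growth against mock-treated controls for about four cycles. Enter "Dispensable in vitro" if a verified mutant keeps multiplying, and "Essential" only if verified inactivation stops it.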